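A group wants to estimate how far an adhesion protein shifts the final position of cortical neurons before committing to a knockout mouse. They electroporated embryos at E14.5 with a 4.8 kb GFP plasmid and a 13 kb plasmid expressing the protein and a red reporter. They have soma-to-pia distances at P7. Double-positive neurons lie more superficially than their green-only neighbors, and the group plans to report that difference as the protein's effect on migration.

The plasmids differ by about 8 kb, so the two populations probably differed before the protein acted.

Suppose tissue sieves DNA like a gel. Large DNA then stays near the ventricle, while small DNA also reaches older, departing cells. Progenitors at the ventricular surface receive both and produce later-born neurons, which migrate past their predecessors. Double-positive cells therefore finish higher even with an inert insert, reversing the prediction from dilution.

For each brain, define D as mean green-only depth minus mean double-positive depth. If the contributions add, D = B + E, where B is the delivery bias and E is the protein's effect. B can be tens of micrometers, so D alone cannot establish E.

No calibrated formula gives B, and the sieving model is inferred. Measure B in littermates given the same GFP plasmid and an inactive 13 kb red construct, matching molarity and supercoiling. Then estimate E = mean D(active) − mean D(inactive), with animals as replicates. Before ordering the knockout, confirm the effect by comparing active and inactive constructs with a length-matched marker.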